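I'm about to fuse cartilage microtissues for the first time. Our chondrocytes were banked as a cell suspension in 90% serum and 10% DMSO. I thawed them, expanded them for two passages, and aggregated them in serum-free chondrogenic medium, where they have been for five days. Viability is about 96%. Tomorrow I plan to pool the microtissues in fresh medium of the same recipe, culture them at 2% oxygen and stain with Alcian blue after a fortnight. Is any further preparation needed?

No, your plan is fine. Extra preparation matters when intact microtissues are thawed and put straight into serum-free medium. Losing DMSO and protein together can then kill their outer cells, possibly through oncotic shock, and leave pale seams after fusion despite good overall viability. In that case, you would remove DMSO in 90% serum and step down through 50% and 10%.

Your cells, however, were frozen as a suspension and passaged twice before aggregation. The DMSO is long gone, and cells killed by thawing will have been left behind during expansion. The microtissues themselves have never been frozen, and they already live in the medium you will use tomorrow. They face no sudden fall in protein, so serum washes would serve no purpose.

Collect them gently with a wide-bore tip, let them settle and transfer them into warm, fresh medium in the mould. Their young age and your 2% oxygen both favour fusion. Feed as usual, section at fourteen days, inspect the interfaces and measure the Alcian blue-positive area fraction.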